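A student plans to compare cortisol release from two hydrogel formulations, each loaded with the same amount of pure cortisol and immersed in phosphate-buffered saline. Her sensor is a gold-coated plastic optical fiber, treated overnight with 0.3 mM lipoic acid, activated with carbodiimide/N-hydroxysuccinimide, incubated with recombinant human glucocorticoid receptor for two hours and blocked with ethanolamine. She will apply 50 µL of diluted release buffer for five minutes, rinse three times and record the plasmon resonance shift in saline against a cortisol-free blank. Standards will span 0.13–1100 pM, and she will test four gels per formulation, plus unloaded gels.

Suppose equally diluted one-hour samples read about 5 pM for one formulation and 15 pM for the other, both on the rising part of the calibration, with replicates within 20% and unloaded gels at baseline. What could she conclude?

A sensor calibrated with pure cortisol in buffer relies on the samples being much the same kind of liquid, so I first ask what else could reach the receptor. The glucocorticoid receptor is not perfectly selective, and progesterone, for example, could compete in a biological fluid. To create this difference, another steroid would have to contribute the equivalent of 10 pM cortisol after dilution. But these gels contain pure cortisol and sit in saline, so there is no source of one, and I can set that aside.

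Next I wonder about material shed by the gels. Plasmon resonance responds to anything that changes the refractive index near the gold, and a little adsorbed polymer could outweigh a molecule as small as cortisol. However, rinsing and reading in saline remove bulk effects, and the unloaded gels read at baseline. A leachate could still suppress binding without giving a signal of its own, but it would have to cut the apparent concentration by about two thirds in just one formulation, after dilution. I think that unlikely, and spiking cortisol into each unloaded gel's buffer would check it easily.

That leaves samples closely resembling the standards, equally diluted and read where the sensor still responds to concentration. The threefold gap is also well beyond the 20% spread between replicates.

I think she can conclude that the second formulation released about three times as much cortisol into the buffer during the first hour, given equal bath volumes. Because the loading was equal, it also released about three times the fraction of its dose. Multiplying each reading by the dilution factor and bath volume gives the amounts. She would need further time points to say whether the rate constants differ threefold or whether the gels eventually release the same total.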